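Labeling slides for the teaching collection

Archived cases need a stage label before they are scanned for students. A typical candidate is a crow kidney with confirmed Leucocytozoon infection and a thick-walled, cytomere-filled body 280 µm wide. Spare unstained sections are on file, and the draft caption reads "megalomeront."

1. Stain a spare section for smooth muscle actin, because ordinary meronts massed inside a vessel can imitate this stage.

2. Check neighboring sections for lining cells, branches and erythrocytes within an intact wall, since capsules can also express actin.

3. Caption it "intravascular meront cluster" if staining and anatomy both show a vessel. Use "megalomeront" only for one enlarged host cell with a greatly enlarged nucleus. Otherwise, leave it unstaged, as size cannot decide.

4. Have a colleague review the levels, because these criteria come from scant owl material and may not transfer to crows.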